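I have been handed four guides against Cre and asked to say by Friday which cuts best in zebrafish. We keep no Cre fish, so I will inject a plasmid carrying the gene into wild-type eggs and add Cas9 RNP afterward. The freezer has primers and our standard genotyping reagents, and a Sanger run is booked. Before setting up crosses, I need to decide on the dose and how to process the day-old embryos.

The natural first move is our quick whole-embryo lysis. But I would mostly be reading plasmid that may never have entered a nucleus, and those unedited cytoplasmic copies could make a good guide look dead. So I will homogenize on ice, pellet the nuclei, and spin them twice through 1 M sucrose before extracting DNA. I will also inject about 3 fmol of RNP, double the genomic dose. Support for this is thin, so I will keep the cytoplasmic supernatant and check that my nuclei really show more editing.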